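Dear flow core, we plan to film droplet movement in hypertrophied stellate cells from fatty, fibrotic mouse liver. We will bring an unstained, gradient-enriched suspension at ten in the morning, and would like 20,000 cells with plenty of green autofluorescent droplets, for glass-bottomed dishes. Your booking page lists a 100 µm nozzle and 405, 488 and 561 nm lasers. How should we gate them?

Thanks for the details. You want a structure inside the cell, and our instrument can only report stand-ins for it, namely brightness and scattered light. Pushing a stand-in to its extreme can select objects that give a strong signal for some other reason, damage included, and measuring the same signal afterwards won't expose them.

Droplets scatter light, so the most granular green events look like your best candidates. In this preparation, however, most of them come out opaque, glowing throughout the cytoplasm. They may be injured during sorting, though that is unproven. We could hand you a tube that passes our fluorescence purity check and contains little that you could film.

We will therefore cap side scatter and collect the medium band. Please bring some healthy-liver cells, so that we can put the green floor above both those and your dim population. After removing debris and doublets, we will plot logarithmic green against linear side scatter, since a log scale squeezes the bands together. We will read scatter at 561 nm to avoid any contribution from droplet fluorescence.

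Allow time to inspect 100–200 cells from each of the medium and high bands, and we will place the cap where opaque cells take over. Only about half of the medium band will be intact, so budget 40,000–60,000 events before handling losses, and film visibly intact cells that afternoon.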